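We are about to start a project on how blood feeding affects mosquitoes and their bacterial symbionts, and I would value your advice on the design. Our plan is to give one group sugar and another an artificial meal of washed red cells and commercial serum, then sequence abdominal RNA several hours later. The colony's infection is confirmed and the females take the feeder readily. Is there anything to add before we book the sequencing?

Find out whether that serum was heat-inactivated, as commercial serum often is. Heating disables components that normally stay active in the midgut, so it can reshape host expression and conceal a symbiont response. Two groups could give you a very reproducible negative result that does not hold for blood.

Buy unheated serum and split each donor's supply. Hold half at 56°C for 30 minutes and keep the remainder fresh or promptly frozen. Mix both 1:1 with the same red cells, and check complement activity by hemolysis assay. Feed these alongside sugar, starting with at least four pools of five abdomens each. Sample at six hours and ideally later.

Use ribosomal RNA depletion, and express symbiont reads per million host-mapped reads. Estimate all three pairwise contrasts with confidence intervals, resting claims about blood on unheated versus sugar. Confirm with RT-qPCR, and check bacterial numbers by DNA qPCR.

The evidence comes from naturally infected Aedes albopictus and is slim, so use unheated versus heated to learn how much preparation matters in your system.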